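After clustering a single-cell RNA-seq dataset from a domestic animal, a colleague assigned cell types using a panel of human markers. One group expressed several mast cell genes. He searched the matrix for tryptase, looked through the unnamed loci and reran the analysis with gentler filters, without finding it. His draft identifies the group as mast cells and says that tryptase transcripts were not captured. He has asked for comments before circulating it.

Read the cluster's strongest markers, ranked by fold change, and check what protein each surprising entry actually encodes. Tryptase is normally among a mast cell's most abundant transcripts, so complete dropout is a poor explanation when other markers are readily seen. None of the searches so far could find it under a legitimate symbol belonging to a different gene. This appears to occur in the horse reference EquCab3.0, where tryptase is called RET. If the animal is a horse, start there. In another species, let the marker ranking supply the candidates.

Take each candidate's protein from the exact annotation used to build the matrix. Length makes a quick screen, as tryptase has some 275 amino acids and authentic RET some 1,100. Follow with an alignment to human tryptases, looking for high identity and all three catalytic residues, namely histidine, aspartate and serine. Then confirm that the feature is expressed in the cells positive for MS4A2 and FCER1A.

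Hold back the sentence about capture until this is done. If a candidate qualifies, report it as tryptase alongside its annotated name, and explain that the assignment rests on homology and expression.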